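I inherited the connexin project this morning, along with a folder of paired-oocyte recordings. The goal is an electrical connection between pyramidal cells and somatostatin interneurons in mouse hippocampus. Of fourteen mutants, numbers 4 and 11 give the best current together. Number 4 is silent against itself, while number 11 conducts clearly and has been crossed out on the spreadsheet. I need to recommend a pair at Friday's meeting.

What does that crossed-out row establish? It shows that 11 self-couples in a frog oocyte. A connexin can do that and still show no detectable self-coupling in mammalian cells, which are what I need it for. I don't know how often this happens, since the evidence is very slim, so 11 needs a test before a verdict.

I'll put green and far-red fusions into separate HEK293FT populations and plate them together, trying each mutant against itself, its partner, Cx36 and Cx43. I want about six replicates, known incompatible controls and images confirming membrane delivery. My flow score will be 100 × dual-labelled cells / transfected cells, with doublets removed.

Then I need currents from Cx43/Cx45 knockout cells, about ten pairs per condition. If 4 and 11 conduct together, and each alone matches untransfected pairs closely enough to exclude troublesome leakage, I'll advance them despite the oocytes. If 11 still self-couples, I'll redesign it. Any mouse work will need same-variant controls.

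On Friday I'll recommend keeping both until those recordings are in.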